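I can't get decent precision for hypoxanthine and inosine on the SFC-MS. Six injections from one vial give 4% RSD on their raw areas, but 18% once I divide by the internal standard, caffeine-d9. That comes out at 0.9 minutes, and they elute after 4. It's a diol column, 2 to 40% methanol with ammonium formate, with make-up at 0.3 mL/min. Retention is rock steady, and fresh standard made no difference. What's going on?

Your internal standard is adding the scatter. Caffeine-d9 elutes in mostly CO2, where the spray can pulse despite make-up flow and steady retention. Its raw areas in those six injections should show an RSD near 18%.

Start the gradient a few points below the methanol level your first analyte needs, probably around 10%. The gain varies between systems, so repeat the six injections, checking resolution and that caffeine clears the solvent front.

If it doesn't, or the ratios stay noisy, switch to labelled hypoxanthine and inosine, preferably 13C or 15N, at mid-calibration concentration. One can cover both if they elute close together, though check matrix effects. Meanwhile, use external calibration with matrix-matched standards and bracketing QCs.

If you must keep caffeine, check that its narrow peak has at least 12 data points, and shorten dwell times if not. Then try a 1 µL injection in a weaker diluent to limit injection solvent effects, followed by more make-up flow.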